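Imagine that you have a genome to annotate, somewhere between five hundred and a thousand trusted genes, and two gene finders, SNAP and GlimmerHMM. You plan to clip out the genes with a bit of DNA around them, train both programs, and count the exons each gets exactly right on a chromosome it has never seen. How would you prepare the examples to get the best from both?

Most of you would clip once and use the result twice. But how much is "a bit of DNA"? In Toxoplasma gondii, give SNAP a thousand bases per side instead of 250, and its exon sensitivity and specificity drop by up to about ten points. You could quadruple your training genes and hand the whole gain back through that one setting. GlimmerHMM's exon scores hardly budge. So in that organism, with this many genes, SNAP gets 250 and GlimmerHMM gets a thousand.

We know this for one Toxoplasma chromosome, which means that in another genome you measure it. Clip the same genes with flanks of 250, 500 and a thousand bases. Fix any wrong coordinates and rejected genes. Train each program on each version, and do that for three samples of genes. Then score inside the curated genes of your unseen chromosome, insisting on both exon boundaries. Does one length win by more than the samples differ? If not, keep your usual length. If so, give that program its winner.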